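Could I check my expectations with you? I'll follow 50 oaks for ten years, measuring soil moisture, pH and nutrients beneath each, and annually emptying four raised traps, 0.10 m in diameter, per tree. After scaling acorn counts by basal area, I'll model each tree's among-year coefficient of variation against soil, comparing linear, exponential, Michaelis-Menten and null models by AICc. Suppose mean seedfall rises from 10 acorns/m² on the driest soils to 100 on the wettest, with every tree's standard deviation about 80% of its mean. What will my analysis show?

Let's first turn seedfall into what we actually count. Each trap covers π × 0.05², or 0.00785 m², so four cover about 0.031 m². We therefore expect only 0.31 acorns per tree per year on the driest soils, and 3.1 on the wettest.

The true coefficient of variation is 0.8 everywhere, and we might expect dividing by the mean to make the trees comparable. But counting noise does not scale in proportion to the mean. If acorns land independently, the observed CV squared is approximately the true CV squared plus one over the mean count. On wet soil, we get the square root of 0.64 + 0.32, or about 0.98. On dry soil, we get the square root of 0.64 + 3.18, or about 1.95. Sampling alone produces a twofold gradient.

Does scaling by basal area help? Dividing a tree's counts by a constant changes its mean and standard deviation equally, so its CV is untouched. Having only ten years will scatter the estimates and pull them down somewhat, but the gradient will remain. About three quarters of years will be zeros for the driest trees, and roughly one in twenty of those trees will yield nothing at all, leaving its CV undefined.

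So our analysis will most likely show CV falling from roughly 1.8–2 on dry soils to about 1 on wet ones, with AICc favouring a moisture model over the null. A curved decline is likely, although the winning form depends on how seedfall rises with moisture. It would look like stronger masting on dry soil even though relative variability is identical.

We should enlarge the collecting area to roughly 2 m² or more per tree, which brings the dry-soil CV down to about 0.83. We should also fit raw counts with a hierarchical model that separates sampling noise from among-year variation, using trap area as an offset.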